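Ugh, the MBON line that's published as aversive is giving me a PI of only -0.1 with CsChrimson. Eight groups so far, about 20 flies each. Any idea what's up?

I'd suspect weak activation first, usually from insufficient retinal or light. Give adults fresh 0.4 mM all-trans-retinal food for three days in darkness, measure intensity at the arena floor, and try half, once and twice the published value.

Run a strong avoidance line and an empty-driver control alongside, crossed to the same CsChrimson stock. If your MBON line is a split, use empty split-GAL4, which can be attracted to red light even when empty GAL4 isn't. If the positive control is also weak, look at the food, rig and scoring. If only your MBON fails, check the stock and confirm expression using CsChrimson's fluorescent tag.

Check the published effect size and scoring window too. MBON effects are often modest, and including the first seconds after light onset dilutes them, so rescore the end of each period. Then subtract the empty control's PI from yours. If controls are attracted to the light in your rig, your -0.1 understates the aversion. Plan on about 20 groups per genotype to resolve it.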